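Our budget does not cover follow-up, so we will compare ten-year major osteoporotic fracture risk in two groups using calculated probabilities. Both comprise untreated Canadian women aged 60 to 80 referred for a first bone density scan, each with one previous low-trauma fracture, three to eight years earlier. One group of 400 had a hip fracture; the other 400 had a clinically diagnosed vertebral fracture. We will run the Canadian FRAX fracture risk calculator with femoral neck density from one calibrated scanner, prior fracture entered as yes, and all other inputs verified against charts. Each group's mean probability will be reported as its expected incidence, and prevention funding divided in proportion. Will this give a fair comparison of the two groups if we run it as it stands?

I need the ratio of the two calculated means to approximate the ratio of true ten-year incidences, since that ratio divides the money.

The inputs look sound. One calibrated scanner and chart verification limit measurement differences, the Canadian model suits the population, and the women are untreated and within its age range. With 400 per group, sampling error in the means should be small. Risk is especially high just after a fracture, which FRAX does not capture, but both groups are three to eight years on, past the steepest part of that excess.

What does the calculator know about the difference between the groups, though? Both get the same yes for prior fracture. A woman with a hip fracture and one with a vertebral fracture receive identical probabilities if their other inputs match. Any gap in the means will therefore come from age, femoral neck density and the other entries. If the groups truly have equal risk, I could see similar means, but I could see the same means if fracture site mattered greatly.

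So I need to ask whether site adds risk beyond those inputs. I expect it does. A vertebral fracture signals spinal fragility that femoral neck density captures only partly, and it alters loading on neighbouring vertebrae. It strongly predicts further vertebral fractures, which count towards the outcome when clinically diagnosed, and the deformity persists for years. A hip fracture also signals extra risk, including falls, but the associated low femoral neck density is already credited, and frailty can bring excess mortality that shortens the time available to fracture again.

Could the errors cancel? A common proportional underestimate would preserve the funding split, although the reported incidences would still be wrong. Nothing here makes the errors equal, however. I expect the vertebral group to be underestimated more, and so underfunded, but these data cannot establish the size of that bias or confirm its direction.

I would not run the comparison as it stands. I would report the means only as FRAX scores that ignore fracture site, and base the funding on external, site-specific estimates of subsequent fracture incidence for comparable women, allowing for competing mortality and stating the uncertainty. That requires no follow-up of these groups.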